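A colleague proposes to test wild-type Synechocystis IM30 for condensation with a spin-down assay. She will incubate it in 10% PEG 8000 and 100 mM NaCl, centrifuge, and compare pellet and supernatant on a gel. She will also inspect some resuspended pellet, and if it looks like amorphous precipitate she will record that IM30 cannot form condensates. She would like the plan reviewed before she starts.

Add a tube with 3 M urea in the final mixture, and image every sample before centrifuging. As written, the plan will yield precipitate and a mistaken conclusion. IM30's barrel-forming state causes it to aggregate in PEG and salt, while the disassembled protein forms spherical droplets there.

For the extra tube, prepare 64 µM protein in 4 M urea. Mix it with an equal volume of 2 M urea, 20% (w/v) PEG 8000 and 200 mM NaCl, with both solutions in 20 mM HEPES at pH 7.6. The result is 32 µM protein in 3 M urea, 10% PEG and 100 mM NaCl. Retain the original tube as a control, and add buffer-only and urea-only protein samples.

Take a 350 nm reading at five minutes and examine an unspun aliquot by differential interference contrast at fifteen. Droplets and aggregates can both sediment, and both are turbid, so neither the gel nor the reading identifies the product.

Finally, run assembly-defective IM30* without urea as a cross-check. Base the conclusion on the images, and use the gel to estimate how much protein sediments.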